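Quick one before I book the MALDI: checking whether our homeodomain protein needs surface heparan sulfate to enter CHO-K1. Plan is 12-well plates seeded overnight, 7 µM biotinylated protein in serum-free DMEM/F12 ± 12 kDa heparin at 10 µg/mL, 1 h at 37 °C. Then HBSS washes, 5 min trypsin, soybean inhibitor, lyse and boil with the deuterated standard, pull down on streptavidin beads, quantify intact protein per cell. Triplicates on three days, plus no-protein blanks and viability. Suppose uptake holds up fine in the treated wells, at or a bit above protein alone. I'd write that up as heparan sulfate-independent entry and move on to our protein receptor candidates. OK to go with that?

The inference depends on heparin having tied up the protein, so let's put both in the same units. At 10 µg/mL, 12 kDa heparin is about 0.83 µM, against 7 µM protein, which gives us roughly eight proteins per chain. A chain has about twenty disaccharides and, as a rough estimate, might accommodate three to five homeodomains. Even with tight binding, around half the protein could remain free. A dose that swamps a nanomolar growth factor may therefore leave several micromolar of our protein available to surface heparan sulfate, and if uptake is near saturation we would see little change.

The treated wells may also contain a different form of the protein. With protein in excess, heparin can gather several molecules into complexes that still bind cells or settle onto them. That could offset partial competition or push the signal slightly above control, even if entry normally requires heparan sulfate, though labs have had mixed results on whether low-dose heparin raises or lowers uptake.

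The measurement itself is less worrying. Trypsin should remove accessible surface protein, quantifying the intact mass excludes its fragments, and the deuterated standard corrects for recovery and ionisation. Serum-free medium avoids competing serum proteins, while the viability check addresses gross membrane damage. We do assume trypsin strips both conditions equally, and heparin complexes might be partly protected, but that would be another consequence of the same competitor problem. None of these controls shows that surface binding was blocked.

I would not write this up as heparan sulfate-independent entry, because I am quite confident the design carries a serious risk of a false negative. Before booking, make one change: compare CHO-K1 with heparan sulfate-deficient pgsD-677 cells in the same assay, without heparin. If uptake holds up in those cells, we have good grounds to move on to the protein receptors.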